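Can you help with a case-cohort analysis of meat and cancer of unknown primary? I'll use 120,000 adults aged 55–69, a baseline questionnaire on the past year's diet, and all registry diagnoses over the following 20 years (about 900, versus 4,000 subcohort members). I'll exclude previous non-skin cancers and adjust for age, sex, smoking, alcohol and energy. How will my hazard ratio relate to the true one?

Your hazard ratio should closely estimate the one you would get by analysing all 120,000 people, with a slightly wider confidence interval. Relative to the association with true long-term meat intake, it will probably lie somewhat nearer 1, as is usual when diet is measured by a single questionnaire.

A random subcohort represents the person-time of the whole cohort, so the sampling introduces no material bias, provided you use case-cohort weights, such as Prentice's, and robust standard errors. With more than four subcohort members per case, precision is limited mainly by the 900 cases. Diet is recorded before diagnosis, so reporting errors should be similar in cases and others, and such errors tend to weaken an association. As with any observational estimate, a causal reading depends on how well your adjustments capture confounding.

Could an undiagnosed cancer already have changed what some people ate? It could, but cancer of unknown primary usually progresses quickly, so diet would be affected mainly in those diagnosed within the first year or two. Even at a constant incidence, that is only about 45 to 90 of your 900 cases, and it will probably be fewer because incidence rises as the cohort ages. Only some of those would have changed their diet during the year covered by the questionnaire. That is too few to shift a 20-year estimate appreciably, so you can keep the full follow-up as your main analysis.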